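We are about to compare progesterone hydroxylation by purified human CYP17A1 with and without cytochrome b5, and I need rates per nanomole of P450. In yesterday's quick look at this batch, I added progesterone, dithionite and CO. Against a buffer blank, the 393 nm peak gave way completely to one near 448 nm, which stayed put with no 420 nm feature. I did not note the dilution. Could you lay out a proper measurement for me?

Your batch is suited to the ordinary CO difference assay. That assay fails when dithionite leaves part of a P450 unreduced, because ferric heme does not bind CO. CYP11B1 behaves this way even with saturating steroid, which is why it is measured with 5 mM Cymal-5 or from its substrate-bound ferric absorbance. The warning sign is a band lingering near 392 nm in the absolute spectrum. Yours disappeared and the product was stable, so proceed as follows.

1. Thaw an aliquot on ice and spin out any particles, since scattering distorts the baseline.
2. Dilute it to about 1 µM with the same buffer and progesterone concentration as yesterday, because you know those conditions work. Write down both volumes.
3. Blank the instrument with the matching enzyme-free solution in a 1 cm cuvette, and scan the sample from 350 to 500 nm.
4. Mix in a few grains of fresh sodium dithionite. Let the spectrum settle and save it as your reduced reference.
5. Working in a fume hood, pass a slow stream of CO through the sample. Avoid foam, which can denature the protein.
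6. Rescan until the peak near 448 nm reaches its full height. It should have the same shape as yesterday's.
7. Subtract the reduced reference from that trace and read the differences at 450 and 490 nm.
8. Multiply (ΔA450 − ΔA490) by your dilution factor and divide by 0.091 to obtain the stock in µM. For example, a difference of 0.091 at a fiftyfold dilution would mean 50 µM, or 50 nmol per mL.
9. Repeat with an independent dilution to check your pipetting, and average the two values.

Use that average to calculate the nanomoles of P450 in each reaction, both with and without cytochrome b5. No extra detergent or correction is called for.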